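A marker is known to be specific only among the cells that someone has examined. The synapsin promoter, used to confine gene expression to neurons, can also label most inner hair cells in the newborn gerbil's ear, possibly because the local dose is high. Thin sections catch so few hair cells that this is easily missed.

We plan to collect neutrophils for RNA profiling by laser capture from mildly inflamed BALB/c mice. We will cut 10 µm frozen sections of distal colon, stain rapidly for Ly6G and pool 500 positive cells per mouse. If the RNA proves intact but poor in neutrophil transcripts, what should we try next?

One label chooses every captured cell, so anything sharing it enters the tube, however many we collect. Ly6G corresponds to the promoter, and the gut lining to the hair cells. We would end up crediting neutrophils with epithelial genes.

Distal colonocytes make abundant Ly6G RNA and protein even in health, though proximal ones make little or none. Change how cells are chosen:

1. Test the pooled RNA for Epcam and Krt8.
2. Stain new sections for neutrophil elastase, EpCAM and DNA, checking that the RNA survives.
3. Capture elastase-positive, EpCAM-negative cells with ring-shaped or lobed nuclei, avoiding any that touch epithelium.
4. Check the new pools, which should contain Csf3r and Cxcr2 with little Epcam or Krt8.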